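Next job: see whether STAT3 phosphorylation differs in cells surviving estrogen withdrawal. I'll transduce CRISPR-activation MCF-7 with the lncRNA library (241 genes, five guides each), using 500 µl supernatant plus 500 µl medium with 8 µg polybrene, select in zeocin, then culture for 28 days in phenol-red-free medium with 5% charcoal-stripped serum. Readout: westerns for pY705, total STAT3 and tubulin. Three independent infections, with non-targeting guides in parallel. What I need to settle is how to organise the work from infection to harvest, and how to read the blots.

Your signal starts with about 1,205 guides, so each gene initially occupies roughly 0.4% of cells at one integration per cell. Could carrying the library raise pY705 before any withdrawal? One gene would need a roughly 240-fold effect to double the pool's signal. Multiple integrations or a secreted cytokine could lower that bar, but a substantial pool-wide rise remains unlikely. Responses to virus, polybrene and zeocin are shared by your non-targeting cells, and a starting lysate will check the rest.

During withdrawal, dead cells leave with the medium, arrested cells remain, and growing cells contribute increasing amounts of protein. Ordinary MCF-7 cells can persist for 28 days and may alter STAT3 themselves, so the withdrawn non-targeting culture is your essential comparison. At harvest, phosphate can be lost to phosphatases and nuclear STAT3 can be left in a pellet. Direct lysis in SDS buffer with phosphatase inhibitors largely prevents both.

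Run each infection alongside its control at your 8 µg/ml polybrene, checking that the supernatant gives roughly 30% transduction. Use enough wells for about 600,000 transduced cells, and maintain that number at passage. Select until uninfected cells die, allow recovery, and save day-zero lysate and DNA. Wash into stripped medium, keep a portion growing with estrogen, and feed every two to three days. At day 28, rinse away debris and harvest at matched density and time since feeding, again saving DNA.

Read pY705 relative to total STAT3 within the linear range, using tubulin to check loading and changes in STAT3 abundance. I would expect similar ratios at day zero. A higher ratio in the library only after withdrawal then supports increased phosphorylation among its survivors, while an equal rise in both arms indicates a general withdrawal response. A flat result cannot exclude rare activated clones, and assigning a cause requires guide sequencing and individual retesting.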